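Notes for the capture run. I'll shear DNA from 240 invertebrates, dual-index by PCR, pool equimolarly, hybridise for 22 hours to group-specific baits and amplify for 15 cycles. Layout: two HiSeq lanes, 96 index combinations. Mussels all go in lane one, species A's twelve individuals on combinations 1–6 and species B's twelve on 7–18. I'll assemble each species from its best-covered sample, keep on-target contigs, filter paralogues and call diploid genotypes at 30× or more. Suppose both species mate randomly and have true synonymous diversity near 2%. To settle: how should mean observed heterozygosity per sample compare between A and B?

The index arithmetic needs attention first. Two lanes with 96 combinations can distinguish 192 libraries, and you have 240 animals. Species B gets twelve combinations for twelve individuals, but A gets six for twelve, all in one lane. Assuming two animals per combination, demultiplexing will give you six A samples, each containing four chromosome copies that your caller will treat as two.

For B, the chance that two copies differ at a synonymous site is about 2%. For four copies under a neutral frequency spectrum, the chance that a site varies is roughly 2% × (1 + 1/2 + 1/3), or 3.7%. About 1.0 percentage point of that comes from sites with a 2:2 allele split, which look like perfect heterozygotes, and 2.7 points come from 3:1 sites. At 30×, the minor allele at a 3:1 site gets seven or eight reads, far above sequencing error, so most will be called heterozygous. The depth threshold therefore offers no protection. Strict allele-balance filtering would reduce the excess, and the paralogue filter might discard good A loci for being too heterozygous, but neither recovers individual genotypes.

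I also considered index swapping during the fifteen cycles of pooled amplification. Even at a rough rate of a few percent, it would supply about one stray read in thirty, spread among many donors. That is small beside the half of each A sample that comes from a second mussel, and it would affect both species.

Expect A to look substantially more heterozygous, roughly 3–3.7% against B's 2%, or about 1.5–1.8 times as high, despite equal true diversity. Before indexing, give every animal a combination unique within its lane and capture pool, using more indices or a third lane. A will then return twelve separate samples, and both species should come out near 2%.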